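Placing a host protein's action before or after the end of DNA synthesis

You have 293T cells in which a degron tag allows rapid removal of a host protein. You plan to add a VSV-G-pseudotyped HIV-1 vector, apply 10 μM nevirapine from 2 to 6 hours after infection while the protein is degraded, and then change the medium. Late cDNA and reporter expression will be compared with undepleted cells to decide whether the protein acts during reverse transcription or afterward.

**Problem:** This pulse leaves cDNA synthesis suppressed after the medium change, despite the drug's reversible binding. Depleted and undepleted cells could show equally little cDNA, hiding a real role in reverse transcription.

**Cause:** The mechanism remains an open question. Drug left behind is a real possibility at about 100 times the inhibition constant.

**Check:** Start with undepleted cells. End the pulse with one medium change in some wells and several washes in others. Include wells without nevirapine and wells that keep it, as references for normal and blocked synthesis. Run late cDNA qPCR on samples taken at removal and 2 and 4 hours later. Read recovery from when the signal turns upward, because particle decay may depress the final amount.

**Action:** If both removals give a prompt upturn, proceed as planned. If only repeated washing does, wash every arm that way. If both fail, less drug or a shorter exposure is worth trying, though neither is a demonstrated fix. Confirm that any reduced dose still blocks sufficiently, and repeat the check before assigning the protein to a stage.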